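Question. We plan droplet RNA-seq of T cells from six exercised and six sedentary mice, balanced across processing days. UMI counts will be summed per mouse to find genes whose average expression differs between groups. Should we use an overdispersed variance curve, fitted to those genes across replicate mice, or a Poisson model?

Model answer. Batch confounding is the obvious fear, but the groups are balanced across days.

A fitted curve also invites the question of where it was calibrated. A warming chamber set for one mouse strain can overheat another. Likewise, curves fitted to synthetic spike-ins can overstate the nearly Poisson technical noise of endogenous genes, hiding cell-to-cell variation, although reports conflict and anyone seeking that variation should check a uniform RNA control.

That error requires calibration on one class and application to another. Here the curve comes from the very genes and animals being tested. Moreover, an exercise effect must stand out against ordinary differences between mice, which Poisson sampling omits. Fit variance = μ + φμ², with mean μ and dispersion φ, and run the standard negative binomial test with six replicates per group.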